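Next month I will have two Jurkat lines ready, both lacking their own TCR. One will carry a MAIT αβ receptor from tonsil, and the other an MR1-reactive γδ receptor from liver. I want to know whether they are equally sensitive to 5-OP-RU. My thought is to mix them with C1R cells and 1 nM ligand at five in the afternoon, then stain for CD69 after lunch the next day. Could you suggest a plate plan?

Set up in the morning and harvest four hours later. In Jurkat–C1R cocultures, receptors about tenfold apart in early sensitivity can look identical after 20 hours at 1 nM, so your schedule could show only that both respond.

The day before, coat wells with OKT3 at 1:100 and leave them at 4 °C. Check both lines for surface CD3 and MR1 tetramer binding.

On the day, treat C1R cells with 0.0001, 0.001, 0.01, 0.1 and 1 nM 5-OP-RU. Combine 50,000 with 100,000 Jurkat cells per well in triplicate, including the untransduced knockout as a negative control. Wash the coated wells three times and add 250,000 Jurkat cells to each. Similar responses there exclude a general signalling defect.

Stop both plates at four hours. Wash in PBS, stain for CD20, CD69 and CD3ε at 1:300 each, and gate on live, single, CD20-negative cells. Should the curves overlap, try duplicate plates at 4 and 20 hours, followed by CD3ζ phosphorylation if neither separates them. Report relative sensitivity as the ratio of doses giving equal CD69 mean fluorescence intensity.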